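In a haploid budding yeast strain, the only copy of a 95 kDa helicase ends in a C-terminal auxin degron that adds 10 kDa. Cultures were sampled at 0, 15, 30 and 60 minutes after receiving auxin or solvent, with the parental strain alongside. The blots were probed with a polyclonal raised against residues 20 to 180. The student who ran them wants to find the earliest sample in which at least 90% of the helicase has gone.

Light from a band reports bound antibody. Bound antibody in turn depends on three things: helicase per unit of extract, the quantity of extract in the lane, and the response per helicase molecule. Calling these h, m and r, the signal above background is B = h × m × r, provided nothing saturates.

To recover h, we need r to be constant and above zero. Tagging threatens this when the immunogen is a short terminal peptide and the tag joins that same terminus. Such a serum may rely on the free end of the chain and miss the fusion altogether. This polyclonal was raised against residues 20 to 180, hundreds of residues from the junction. Its epitopes are untouched, and the standard calculation holds.

Because r is shared by tagged samples on one blot, the surviving fraction at time t is

F(t) = (B / m in auxin) / (B / m in solvent),

and depletion is 1 − F(t). The student's target is therefore F(t) ≤ 0.10.

To evaluate it, first identify the fusion near 105 kDa in the solvent-treated tagged strain, above the parental band at 95 kDa.

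Next, dilute that tagged extract in twofold steps down to one part in 32 and blot it beside the time course. The measurement must remain linear below one tenth of the starting signal, since that is where the decision lies.

Then measure B for each fusion band, take m from a total-protein stain, and compute F at every time. Where a band has vanished, give the detection limit as the upper bound on F.

Also scan each lane for shorter products. An N-terminal piece cut away from the degron could persist and would need reporting separately.

Finally, choose the earliest time at which F is 0.10 or less across replicate cultures. If none qualifies, extend the time course. The present antibody is suitable throughout.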